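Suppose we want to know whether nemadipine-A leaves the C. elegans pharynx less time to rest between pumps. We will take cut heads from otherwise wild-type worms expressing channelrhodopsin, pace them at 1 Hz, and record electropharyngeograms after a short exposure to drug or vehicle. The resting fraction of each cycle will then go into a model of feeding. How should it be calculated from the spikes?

Each pump begins at E. The corpus repolarizes at R, and the terminal bulb follows at the small r spike. Therefore:

E-to-r = E-to-R + R-to-r.

For a cycle of length T, the fraction with both regions repolarized is 1 − (E-to-r)/T. Substituting the customary E-to-R overstates this by (R-to-r)/T, an error that cancels between groups only if the drug leaves R-to-r alone.

That assumption needs testing. Nemadipine-A lengthens filmed contractions by about a third in paced, intact wild type, yet E-to-R can show no change in cut heads given a brief, lower dose. Limited evidence suggests that E-to-r catches the lengthening. Labs disagree, so check your own traces.

Mark all three spikes by hand on the same pumps, blind to treatment. Leave unclear r spikes missing and report each group's scorable fraction. Compare per-animal changes in E-to-R and R-to-r with two-sided tests.

If r is often unreadable, take durations from grinder video. If neither interval changes, strengthen the treatment before modeling no effect. If R-to-r shifts, model the drug's effect with E-to-r, and if only E-to-R shifts, use that.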